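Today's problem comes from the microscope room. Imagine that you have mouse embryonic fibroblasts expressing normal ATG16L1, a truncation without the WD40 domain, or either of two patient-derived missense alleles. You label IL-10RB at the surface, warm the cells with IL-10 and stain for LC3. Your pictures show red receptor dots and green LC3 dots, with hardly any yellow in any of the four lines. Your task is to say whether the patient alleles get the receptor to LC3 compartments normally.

Think about photographing a railway platform. Thousands of people may use it, but if each boards immediately, your picture looks empty. What you see is arrivals multiplied by waiting time. IL-10RB probably waits very little, so cytokine alone makes good and bad alleles look alike. You need to delay the trains, and you do that by giving bafilomycin A1 first.

Some of you will object that bafilomycin stops LC3-associated phagocytosis, which needs the WD40 domain. It does, and you should never use it as a trap there or for ionophore-induced lipidation. But you cannot predict drug sensitivity from the domain requirement. With IL-10RB, the drug is what lets you see that WD40 matters. If you can run only one condition, run drug followed by cytokine.

At the bench, keep the normal and truncated lines as your reference points, preferably with equal, stable LC3B expression throughout. Put everything in complete medium with 75–100 nM bafilomycin for one to two hours. Only then label the surface, on ice, without withdrawing the drug. Add warm medium with bafilomycin and about 50 ng/ml IL-10. Vesicles appear within 5–15 minutes, so try stopping at 30. Fix for five minutes in 100% methanol at −20°C and stain.

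Now ask, cell by cell, what fraction of the red dots are also green. Write down the number of red dots too, because truncation reduces that as well. Ordinary autophagosomes will be piling up, so look at a coverslip given only drug, and slide one channel sideways to measure accidental yellow. Each allele's score is (allele − truncation)/(normal − truncation).

The support for this is narrow and comes from engineered cells. Find for yourselves the shortest treatment that pulls the references clearly apart, and rank nothing if none does. Remember also that a mild allele may look normal, and that yellow does not demonstrate lipidation on the receptor's vesicle.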